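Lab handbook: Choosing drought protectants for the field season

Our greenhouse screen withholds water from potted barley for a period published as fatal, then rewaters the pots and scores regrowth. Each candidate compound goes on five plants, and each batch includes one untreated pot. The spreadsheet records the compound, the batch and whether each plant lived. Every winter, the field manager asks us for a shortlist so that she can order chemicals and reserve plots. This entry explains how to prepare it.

1. Trace the published drought period before ranking anything, because it may rest on one plant. If all n comparable untreated plants died, survival could still reach 1 − 0.05^(1/n), the one-sided 95% limit. An unknown n leaves the baseline unverified, even with an extra dry day.

2. Mark compounds supported only by a few survivors and one dead control as unresolved. If half the barley recovers unaided, an inert compound leaves at least two of five alive about 80% of the time.

3. Retest with randomized, concurrent controls, assuming some will live. For 80% power at two-sided 5% significance, allow 16p(1 − p)/d² + 2/d plants per group, where p averages the two survival rates and d is their difference. Separating 90% from 50% needs about 26.

4. Drop candidates if space is short, since even the minimum of six per group detects only huge effects.

5. Shortlist using Fisher's exact test against those controls, alongside injury scores chosen beforehand, because regrowth can conceal damage. Send the manager both groups' counts.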